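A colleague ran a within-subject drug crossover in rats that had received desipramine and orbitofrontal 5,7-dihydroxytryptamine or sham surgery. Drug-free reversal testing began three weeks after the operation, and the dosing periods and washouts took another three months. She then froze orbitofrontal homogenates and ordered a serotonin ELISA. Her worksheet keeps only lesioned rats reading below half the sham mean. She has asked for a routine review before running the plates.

Remove the cutoff, because it could discard nearly every properly lesioned rat. Cortical infusion largely spares the serotonin cell bodies, and their axons probably regrow. An orbitofrontal loss of around 80% at three weeks can disappear by about three months, whereas medial prefrontal lesions recover only partly. Whatever the assay, she should expect these homogenates to read near sham. More late samples would not expose a vanished deficit.

To verify the procedure, she should prepare new rats with identical infusions and their own shams, collecting them at three weeks. For 80% power at two-sided alpha 0.05, each group needs about 16 × (SD/difference)² + 1 animals, using the between-rat SD for her ELISA, plus spares. She should also compare noradrenaline, dopamine and adjacent cortex with shams. This cannot certify individual crossover rats.

The later drug periods may have occurred after substantial recovery. Its timing is poorly mapped, so any claim about drug action during depletion needs another collection at the matching week. The existing samples should be reported as a measure of recovery.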